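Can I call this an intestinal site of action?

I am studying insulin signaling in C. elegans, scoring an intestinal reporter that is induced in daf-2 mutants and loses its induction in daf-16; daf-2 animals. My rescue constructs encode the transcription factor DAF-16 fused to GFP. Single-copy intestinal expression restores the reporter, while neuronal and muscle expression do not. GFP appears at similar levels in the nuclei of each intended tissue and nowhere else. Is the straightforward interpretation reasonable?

Yes, report that intestinal DAF-16 is sufficient to restore this reporter, consistent with action within the intestine. Show each line beside the double mutant and the daf-2 single mutant, with independent replicates and your localization images.

Rescue becomes harder to place when the transgene's product can leave the cell. Proprotein convertases such as EGL-3 pass through the secretory pathway and can sometimes rescue from tissues that do not detectably make their substrates, possibly after release. Findings on that are mixed among labs, so anyone mapping such an enzyme should check several tissues and follow up with tissue-specific removal.

Your construct encodes a transcription factor, which stays in the cell that makes it, and you see it in the intended nuclei. There is no reason to suspect that secreted DAF-16 is working elsewhere. The comparable GFP signals also make poor expression an unlikely explanation for the two negative lines. Go ahead with the ordinary reading, keeping your claim to sufficiency for the reporter you measured.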